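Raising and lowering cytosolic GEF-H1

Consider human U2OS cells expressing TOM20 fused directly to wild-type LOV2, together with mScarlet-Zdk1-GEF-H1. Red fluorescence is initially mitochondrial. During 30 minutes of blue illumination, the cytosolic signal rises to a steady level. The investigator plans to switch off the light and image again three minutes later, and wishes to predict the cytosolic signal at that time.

The signal may well remain elevated or fall only partway. Although LOV2 regains its dark conformation in tens of seconds, the plain anchor tends to aggregate and recaptures this cargo inefficiently. Normal release is no assurance of return. The defect is known only qualitatively, so no half-time or residual level can be assigned.

For a reversible experiment, proceed as follows.

1. Build the anchor in the order TOM20, coiled-coil linker, moxBFP, coiled-coil linker, LOV2. Leave moxBFP imaging until the end, as it triggers release.
2. Record at least double the cells required. After prolonged illumination, expect only about half to recover even with this anchor.
3. Start with about 3 µW near 427 nm for 30 minutes, calibrating power against release. Dim in three steps over 10 minutes, then allow 33 minutes of darkness.
4. Take the minimum epifluorescence in a region clear of dense mitochondria and the nucleus, and correct for bleaching.
5. From each cell's baseline, fully released and final values, calculate R = (F_lit − F_end)/(F_lit − F_base). Full recovery gives one.

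Confirm mitochondrial return visually and report the failures, since a pooled mean would suggest that every cell recovered partly.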